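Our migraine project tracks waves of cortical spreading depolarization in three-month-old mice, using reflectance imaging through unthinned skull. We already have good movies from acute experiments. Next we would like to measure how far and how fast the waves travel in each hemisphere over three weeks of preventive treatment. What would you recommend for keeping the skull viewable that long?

The usual first choice is superglue or dental acrylic, but both set on their own schedule, often leaving permanent blind spots where wavefronts vanish. Choose NOA61, which hardens on demand under UV. Apply a central drop, seat a coverslip, and fill from the margins. Get every bubble out under magnification before protecting the eyes and curing. Chemical clearing is unnecessary, as urea/detergent tends to fail within weeks and EDTA makes no measurable difference to vessel visibility. Success varies by laboratory, so confirm coverage and clarity at surgery and each week afterward.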